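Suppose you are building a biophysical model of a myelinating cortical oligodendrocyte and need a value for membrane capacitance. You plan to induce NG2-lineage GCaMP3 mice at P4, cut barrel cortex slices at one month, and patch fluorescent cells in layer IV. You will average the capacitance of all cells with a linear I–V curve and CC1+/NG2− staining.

**1. Would this average describe a myelinating cell?**

You cannot assume so. In at least one such line, cells picked this way lack myelin basic protein (MBP), even at three months. A linear curve and CC1 distinguish them from precursors without showing that they make myelin. They are most likely still differentiating, so the model could inherit a value from the wrong stage.

**2. Which recordings can supply the parameter?**

Only those from cells with MBP+ sheaths can. Fill each cell with 5 mM biocytin, fix the slice, and stain for MBP alongside CC1 and NG2. Reveal the fill with fluorescent streptavidin and trace it in 0.3 µm confocal steps. A negative counts only if myelin at the same depth is stained.

**3. What should you do if none qualifies?**

Report the values as coming from putative differentiating oligodendrocytes selected by live fluorescence. Keep them out of the myelinating-cell model, and take its capacitance from cells whose sheaths have been confirmed.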